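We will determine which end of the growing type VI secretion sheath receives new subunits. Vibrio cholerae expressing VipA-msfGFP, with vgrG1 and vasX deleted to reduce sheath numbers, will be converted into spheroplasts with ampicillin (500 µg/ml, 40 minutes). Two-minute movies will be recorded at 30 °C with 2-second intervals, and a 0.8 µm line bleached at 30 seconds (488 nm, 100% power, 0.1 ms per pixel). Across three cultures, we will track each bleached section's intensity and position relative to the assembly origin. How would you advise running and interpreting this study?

Run the study as planned, and use the position of the bleached section relative to the assembly origin as the readout. If it stays fixed while fluorescent sheath extends beyond it, subunits are added at the distal end. If it moves away from the origin at the growth rate, with new fluorescence appearing behind it, they are added at the baseplate end.

The design suits the question. Spheroplasts allow long sheaths, and the deletions make individual ones easier to follow. At a growth rate of roughly tens of nanometres per second, a minute of further assembly adds a micrometre or more, which is easily resolved. Choose sheaths that are still growing, bleach across the shaft with bright sheath on either side, and align kymographs to the origin. A mark that stays dark confirms that subunits are not exchanging along the polymer.

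Could the full-power pulse disturb assembly? The exposure is brief and local, and damage would be expected to stall, break or trigger a sheath. It would not plausibly transfer polymerisation to the opposite end. Each movie also provides 30 seconds of growth before bleaching, so continued elongation at the same rate shows directly that the sheath is still assembling normally. Damage is therefore no obstacle to the interpretation.

Score sheaths that keep elongating, end each track at contraction, and report the mark's displacement against the length added for each of the three cultures.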